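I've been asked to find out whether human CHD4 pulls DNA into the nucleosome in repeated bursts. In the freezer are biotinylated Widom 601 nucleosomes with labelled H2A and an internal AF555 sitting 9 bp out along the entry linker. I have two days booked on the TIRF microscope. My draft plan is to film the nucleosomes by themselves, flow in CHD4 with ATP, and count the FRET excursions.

A quiet opening movie would tell me nothing about what binding does. On this substrate, CHD4 with no ATP already gives slow climbs of around half the height, and about two thirds of climbs collapse to baseline in either condition. My burst count would therefore include events that use no fuel.

I'll add a channel with enzyme only and another with enzyme and AMP-PNP, which it can't hydrolyse. Only the extra height in the ATP channel gets credited to hydrolysis.

The substrate needs attention too, since AF555 at this position cuts down sliding. Other groups' results are mixed, so I shouldn't assume a particular loss. I'll make a matching batch without the DNA dye, remodel both in parallel and read them on one native gel with one stain. If the labelled batch repeatedly slides less, the dye is interfering. Even a normal gel won't excuse me from the binding controls.

The gel goes first, and I'll split the microscope time among all three enzyme conditions.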